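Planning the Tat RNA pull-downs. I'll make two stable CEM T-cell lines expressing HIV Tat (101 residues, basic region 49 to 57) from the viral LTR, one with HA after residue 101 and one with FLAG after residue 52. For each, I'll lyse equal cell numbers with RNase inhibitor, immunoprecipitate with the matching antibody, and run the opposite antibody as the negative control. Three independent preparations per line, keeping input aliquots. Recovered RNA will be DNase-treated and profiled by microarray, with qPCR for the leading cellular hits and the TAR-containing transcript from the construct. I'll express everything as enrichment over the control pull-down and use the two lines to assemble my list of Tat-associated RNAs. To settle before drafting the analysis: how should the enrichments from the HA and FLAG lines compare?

Agreement between the lines requires both tags to leave RNA binding intact. Any tag might perturb a protein this small, but position matters. HA after residue 101 is far from the activation and basic regions, and Tat generally tolerates C-terminal tags.

FLAG after residue 52 splits the basic sequence RKKRRQRRR, which binds TAR and directs nuclear localisation. It inserts DYKDDDDK, with five acidic residues, beside an arginine central to TAR recognition. This disrupts both spacing and charge, so a major loss of binding is likely. Antibody bound at that position would further obstruct the RNA-binding surface.

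The promoter compounds the problem. Tat drives its own LTR by binding TAR, so the defective protein should remain near basal expression. Equal cell numbers will then supply much less Tat and less TAR-containing RNA. Normalising to the opposite antibody corrects neither defect.

The HA line should therefore enrich TAR and a set of cellular RNAs, while the FLAG line should give much weaker enrichment, probably near background for TAR and most targets that depend on the basic region. Residual FLAG hits could be indirect or nonspecific. Intersecting the lists would discard real targets, and pooling them would dilute the signal. FLAG should be moved to the C terminus, with expression and LTR transactivation confirmed before profiling. Otherwise, the list should come from the HA line, with the internal FLAG line serving at most as a binding-defective control, ideally expressed at matched levels from a Tat-independent promoter.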